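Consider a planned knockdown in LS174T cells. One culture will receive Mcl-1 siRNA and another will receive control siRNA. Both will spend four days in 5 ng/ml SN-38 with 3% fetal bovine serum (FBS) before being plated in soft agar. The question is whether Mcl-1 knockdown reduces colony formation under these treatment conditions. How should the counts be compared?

Start from what makes a count. If N viable cells are plated and a fraction p form colonies, the expected count is C = N × p. The fraction p can depend on the siRNA, the drug, the earlier serum level and the harvest.

With N equal between arms, the ratio of counts estimates the ratio of those fractions:

R = C(Mcl-1 siRNA) / C(control siRNA).

Serum history would complicate things if the denominator were meant to represent normal parental ability. Untreated LS174T cells seem, from casual observation, to grow poorly in agar after about five days in 3% FBS. A claim that a drug creates anchorage independence therefore needs an additional untreated control from 10% FBS.

Here the denominator represents SN-38-treated cells in 3% FBS, which is exactly the population being asked about, and a subpopulation of such cells does form colonies. Both arms share drug and serum, so R measures the knockdown's effect in that setting.

Go ahead with the two arms, harvested alike and plated at equal viable numbers. If R is consistently below 1 across independent repeats, conclude that knockdown reduces colony formation under these conditions.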